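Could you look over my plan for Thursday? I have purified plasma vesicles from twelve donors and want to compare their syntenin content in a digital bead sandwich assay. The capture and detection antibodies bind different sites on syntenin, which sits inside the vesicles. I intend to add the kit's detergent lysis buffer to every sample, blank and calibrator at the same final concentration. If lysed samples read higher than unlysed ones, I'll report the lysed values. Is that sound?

Yes, it is. Detergent can mislead when a sandwich pairs two surface proteins and you rely on lysis to abolish the signal as a negative control. With plasma vesicles, Tween-20 can push that kind of reading upward, making real signal look nonspecific.

Both of your antibodies recognize one internal protein, so you are using detergent to let them reach their target. A higher reading after opening the vesicles is what you should expect, and your buffers are already matched. Lyse as planned and report the lysed values.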